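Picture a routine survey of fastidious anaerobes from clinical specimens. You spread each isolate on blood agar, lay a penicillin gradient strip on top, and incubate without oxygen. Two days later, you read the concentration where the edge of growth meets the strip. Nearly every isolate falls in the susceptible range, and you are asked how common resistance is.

The usual answer is the resistant fraction with a confidence interval, but no interval covers a test that reads too low. With penicillin and these organisms, strips tend to do just that. You might overlook around half the resistance, though the evidence is too sparse to make that a correction factor. So take the isolates that looked susceptible, all of them or a random sample, and retest them by agar dilution using the same breakpoint. Until you have accounted for the resistance among them, regard your rate as a probable underestimate.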